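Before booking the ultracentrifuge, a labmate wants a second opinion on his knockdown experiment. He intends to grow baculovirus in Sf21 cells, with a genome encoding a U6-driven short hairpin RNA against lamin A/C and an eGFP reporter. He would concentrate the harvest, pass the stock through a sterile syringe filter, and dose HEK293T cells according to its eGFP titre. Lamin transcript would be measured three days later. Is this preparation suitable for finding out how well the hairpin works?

Filter the concentrate as planned, and set the dose from the eGFP titre of the filtered stock. That titre measures gene delivery, which is exactly what this experiment needs.

Final filtration causes trouble when baculovirus has to bring ready-made protein into cells. With virus passively loaded with soluble mCherry in Sf21 cells, filtering the concentrate severely reduces protein delivery to HEK293T cells while barely lowering the reporter titre. A good titre then gives false reassurance about the stock.

Here, however, the hairpin is encoded in the viral genome. The recipient cells transcribe it after the DNA arrives, just as they transcribe the eGFP gene. No part of the knockdown relies on soluble protein picked up in the insect cells. The activity he needs survives filtration well, and any small loss of transducing virus is already counted in a titre taken afterwards.

His routine can therefore run as follows.

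1. Clarify the culture at 4,000 × g for 10 minutes to remove cells and large debris.
2. Pass the supernatant through 0.45 µm PVDF to remove finer debris.
3. Pellet the virus at 80,000 × g for 90 minutes.
4. Resuspend the pellet from each 35–38 mL in 1 mL of ice-cold sterile PBS, pH 7.4.
5. Pass the concentrate through his usual syringe filter into a sterile tube.
6. Titrate that stock on HEK293T cells, reading eGFP by flow cytometry at 24 hours.
7. Transduce the experimental wells at the chosen dose, and measure lamin transcript on day three.

The preparation needs no changes. He should book the ultracentrifuge, keep the syringe filter, and dose by titre.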